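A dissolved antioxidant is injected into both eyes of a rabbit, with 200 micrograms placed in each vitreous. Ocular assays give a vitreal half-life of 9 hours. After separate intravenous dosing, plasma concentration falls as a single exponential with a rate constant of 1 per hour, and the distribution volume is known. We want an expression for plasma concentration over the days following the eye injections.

Begin with what each measurement sees. Ocular assays track the amount remaining, A = D·exp(−k1·t), with D = 400 micrograms and k1 = 0.077 per hour. Intravenous data give the elimination rate ke and volume V. Neither observes the journey between vitreous and blood, so allow an amount B in transit, emptying at an unknown rate k2 into the central amount C. Both start at zero, and mass balance gives:

dB/dt = k1·A − k2·B

dC/dt = k2·B − ke·C

Plasma concentration is C/V. Integrating the first equation yields B = D·k1·[exp(−k1·t) − exp(−k2·t)]/(k2 − k1). With slow transit and fast elimination, plasma follows shortly behind B, so:

Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/ke

For equal ocular rates, this becomes 1/k1 + 1/ke, about 14 hours. Omitting B predicts under 3 hours.

Timing therefore hinges on the one unmeasured rate. Simulate both cases, sample closely from the first hour through 27 hours, and continue to 54. Fit k2 with everything else fixed. Experimental support for transit is sparse and mixed, so test which curve matches your rise, peak and tail.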